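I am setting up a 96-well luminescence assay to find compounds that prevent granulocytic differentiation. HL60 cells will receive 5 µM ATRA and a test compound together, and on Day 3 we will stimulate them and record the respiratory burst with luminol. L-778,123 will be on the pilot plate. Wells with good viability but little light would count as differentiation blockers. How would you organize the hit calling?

Call a dim well a low-burst hit at first. In HL60 cells given 5 µM ATRA, continuous L-778,123 weakens the burst even though granulocytic genes are strongly induced. Confirming by surface CD11b or nuclear shape would reinforce the mistake, since the drug suppresses those too.

Prepare two companion plates. Harvest the first on Day 3 for RT-qPCR of ITGAM, ITGB2 and JAML, comparing ATRA plus compound with untreated, compound-only and ATRA plus vehicle wells. This reveals whether the program is running, although it cannot establish functional maturity.

On the second, remove both ATRA and compound after the first 24 hours. Measure burst and surface CD11b on Day 3 against wells pulsed with ATRA alone and washed identically. After L-778,123, both develop, while the nuclei remain unlobulated.

That pattern is established for L-778,123, and your other compounds may behave differently. Use the same two plates as your starting point for them, checking induction and recovery for each. Put no compound on the blocker list until both plates are read.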